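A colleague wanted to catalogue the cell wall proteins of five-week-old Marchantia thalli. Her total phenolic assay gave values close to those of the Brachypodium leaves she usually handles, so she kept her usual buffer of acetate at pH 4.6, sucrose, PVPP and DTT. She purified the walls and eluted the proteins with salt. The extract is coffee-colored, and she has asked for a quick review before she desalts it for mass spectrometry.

She should start again with fresh thalli, adding 10 mM tris(2-carboxyethyl)phosphine (TCEP) alongside 20 mM DTT and PVPP before blending. The buffer must then be readjusted to pH 4.6. The color signals oxidized phenolics, which can attach to proteins and hinder identification, and gel filtration will not remove it. Her assay gave false reassurance, because Marchantia browns severely at total phenolic levels that cause Brachypodium no trouble. DTT alone cannot prevent this in acidic buffer, whereas TCEP stays active there. She should expect the new extract to be light brown.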